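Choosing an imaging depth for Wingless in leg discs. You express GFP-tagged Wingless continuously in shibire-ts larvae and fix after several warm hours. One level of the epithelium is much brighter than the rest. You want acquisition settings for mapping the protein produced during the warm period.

**Likely problem:** The bright level includes protein made before warming. For wing disc Hedgehog, constitutive expression gives basal membrane accumulation under a block, whereas simultaneous induction gives apically biased puncta without it. Wingless needs its own comparison.

**Main fix:** Hold expression off with Gal80ts at 18°C, then start expression and block together at 32°C. Mark producing cells and give them wild-type Dynamin. Include constitutive, unblocked and uninduced controls, and fix without delay.

**Acquisition:** Scan every depth, lumen included, at 0.5 µm intervals. Select planes afterwards from XZ views.

**Analysis:** Derive thresholds from uninduced discs, initially requiring 0.03 µm³. Where puncta are discrete, measure their shortest 3D distances to the source, normalize counts per disc, and compare medians and 90th percentiles.

**Checks:** Nearly all puncta in receiving tissue should lie beside cortical phalloidin. If both expression histories look alike, examine unshifted larvae for leakage before accepting the match.

**Limit:** The map shows where tagged protein collects and leaves its transport route undetermined.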